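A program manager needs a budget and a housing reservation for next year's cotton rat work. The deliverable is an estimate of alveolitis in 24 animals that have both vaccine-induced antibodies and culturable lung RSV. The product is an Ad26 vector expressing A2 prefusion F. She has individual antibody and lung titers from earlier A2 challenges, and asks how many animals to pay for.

Such animals arise when immunity is detectable yet insufficient. Their fraction is p = P(seropositive) × P(infected given seropositive), so she needs 24/p animals. A2 challenge holds the second factor near zero, even with tenfold more inoculum, implying thousands. RSV B Wash 18537 at 10⁵ pfu raises that factor, but only when vaccination is marginal, while too little vaccine collapses the first. She should therefore budget for that strain with 2×10⁵ to 6×10⁵ particles. Assuming p = 0.4 gives 60 animals, plus controls and a margin. Evidence for this window is narrow, so pilot p before committing.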